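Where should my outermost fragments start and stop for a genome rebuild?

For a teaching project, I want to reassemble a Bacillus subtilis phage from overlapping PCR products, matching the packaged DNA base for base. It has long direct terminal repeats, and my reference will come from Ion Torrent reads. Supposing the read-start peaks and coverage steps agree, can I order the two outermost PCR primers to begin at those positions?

Place both ends by run-off Sanger sequencing first. In Ion Torrent data from such Bacillus phages, even a dominant peak matching the coverage step can lie about 75 bp inside the true end, which would leave your rebuild missing terminal sequence.

Sequence virion DNA directly, using outward-facing primers inside the repeat, 150–250 bp from each peak. Find where the signal roughly halves and Taq adds an untemplated A. The last base before that A is the terminus. Begin your outermost PCR primers at those two confirmed bases.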